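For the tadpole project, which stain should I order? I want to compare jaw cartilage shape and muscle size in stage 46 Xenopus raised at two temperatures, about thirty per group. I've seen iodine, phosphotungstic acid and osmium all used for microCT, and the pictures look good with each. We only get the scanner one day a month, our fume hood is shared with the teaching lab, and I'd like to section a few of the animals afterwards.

Order phosphotungstic acid (PTA). It shows muscle well, outlines cartilage and stays stable for months, which suits monthly scanning. The staining solution needs no hood, although it is corrosive.

1. Fix euthanised tadpoles overnight in 4% paraformaldehyde at 4°C, handling the fixative in the hood. Match groups by stage, since temperature changes developmental rate.

2. Step them into 70% ethanol, then rock in 0.3% PTA in 70% ethanol for two to three days. Removing the tail helps penetration. Keep timings identical so shrinkage is comparable.

3. Rinse and mount in 70% ethanol in sealed pipette tips. Start around 40 to 60 kV with 2 to 3 µm voxels.

4. Scan a few spares first and try segmenting the jaw. Cartilage matrix stains weakly, so you'll trace it against the brighter surrounding tissue.

Sixty animals will probably take several scanner days, so stack them for batch scanning and include both temperatures each day. Paraffin sectioning generally works afterwards, but PTA can alter histological staining, so test one and keep a few unstained siblings.

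Buffered iodine is better if histology on the same animals is the priority, because it washes out with sodium thiosulfate, but you'll need to stain just before each session. I'd skip osmium, which is too hazardous for a shared teaching hood.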